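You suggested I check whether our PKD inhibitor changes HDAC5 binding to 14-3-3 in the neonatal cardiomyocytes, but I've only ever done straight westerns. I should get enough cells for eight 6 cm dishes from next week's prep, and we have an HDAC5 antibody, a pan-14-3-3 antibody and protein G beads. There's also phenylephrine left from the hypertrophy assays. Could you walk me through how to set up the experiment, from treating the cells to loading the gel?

I'd pull down HDAC5 and blot for 14-3-3, pooling two dishes each for vehicle, inhibitor, phenylephrine (PE) and inhibitor plus PE. PE should increase binding through HDAC5 phosphorylation, and the inhibitor should blunt that rise.

1. Serum-starve overnight. Add inhibitor at your working dose or matched DMSO for an hour, then PE at your hypertrophy dose (typically 10 to 100 µM) or vehicle for another hour.
2. Rinse with ice-cold PBS. Scrape each pair into 400 µl total of 50 mM Tris pH 7.4, 150 mM NaCl, 1 mM EDTA and 0.5% NP-40, with fresh protease and phosphatase inhibitors. The latter are essential because binding depends on phosphorylation. Avoid RIPA, which can disrupt complexes.
3. Leave on ice for 20 minutes, sonicate briefly to release nuclear HDAC5, and spin cold at 14,000 g for 10 minutes.
4. Equalize the supernatants for protein and volume, aiming for 300 to 500 µg each. Save 5% as input, and pool the leftovers for an equally loaded, species-matched IgG control.
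5. Add about 2 µg of HDAC5 antibody or control IgG and rotate overnight at 4°C.
6. Add 25 µl of washed protein G slurry for one to two hours, then wash four times with 1 ml of cold lysis buffer.
7. Remove all the liquid, add 30 µl of 2x reducing sample buffer, and heat at 95°C for five minutes.
8. Load the eluates and inputs on a 4 to 20% gel. After transfer, cut at 75 kDa to probe for HDAC5 (about 120 to 140 kDa) and 14-3-3 (about 28 kDa).

Antibody light chain runs just below 14-3-3, so get a conformation-specific secondary if your primaries share a species. Quantify 14-3-3 relative to recovered HDAC5, eventually across three independent preps.

This week, check on spare lysate that your antibody precipitates HDAC5. If it doesn't, pull down 14-3-3 and blot for HDAC5. If endogenous signal is too weak either way, adenoviral tagged HDAC5 is the usual fallback.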